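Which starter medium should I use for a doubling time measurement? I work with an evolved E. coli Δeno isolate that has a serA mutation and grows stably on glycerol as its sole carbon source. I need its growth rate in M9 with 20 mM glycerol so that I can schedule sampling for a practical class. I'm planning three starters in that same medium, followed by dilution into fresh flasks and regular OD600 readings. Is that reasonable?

Yes, glycerol starters suit this measurement.

The time to worry about glycerol in a starter is when you have restored wild-type serA and are asking whether growth on glycerol disappears. Revertants precultured on glycerol plus succinate can grow through new serA mutations, hiding the defect you were looking for. For that experiment, you would start them on xylose plus succinate.

Your isolate already grows stably on glycerol alone, and you only want to know how fast. There is no loss of growth for a suppressor to cover up. Keeping the medium the same also means that the cells arrive adjusted to it, whereas changing the carbon source could introduce a lag.

Start each of the three cultures from its own colony, and dilute them into warm medium while they are growing exponentially. Subtract the blank, plot the natural logarithm of OD600 against time, and fit the straight portion for each flask. The slope is the growth rate μ, and the doubling time is ln(2)/μ. Go ahead with your glycerol starters and base the class schedule on that value.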